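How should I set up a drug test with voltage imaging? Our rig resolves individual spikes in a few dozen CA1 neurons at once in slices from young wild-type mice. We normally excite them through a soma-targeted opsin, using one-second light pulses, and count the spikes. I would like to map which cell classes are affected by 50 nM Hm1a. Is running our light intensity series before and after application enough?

It could miss the effect. A long light pulse on a somatic opsin is much like a long current step, and firing rates under that drive can hold steady while responses to near-threshold synaptic input change considerably.

Keep the camera, but drive the cells with an electrode on the Schaffer collaterals, omitting synaptic blockers. Deliver single shocks at 1 Hz. One intensity will not suit the whole field, so try several and identify for each neuron the setting that fires it about half the time. Take a fresh baseline at those settings, apply Hm1a, and replay precisely the same ones. Calculate each cell's change in spike probability at its own setting, then average by class. Cells that already fire on every shock have no room to show an increase.

Expect pyramidal cells to increase along with oriens interneurons, although inhibition is still operating. Normalizing to the pyramidal layer would therefore subtract a real effect.

These expectations come from patch recordings, so confirm them by patching a few imaged cells. Run vehicle slices with equal light exposure to measure drift, and record the fiber volley and field EPSP slope to check the input.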